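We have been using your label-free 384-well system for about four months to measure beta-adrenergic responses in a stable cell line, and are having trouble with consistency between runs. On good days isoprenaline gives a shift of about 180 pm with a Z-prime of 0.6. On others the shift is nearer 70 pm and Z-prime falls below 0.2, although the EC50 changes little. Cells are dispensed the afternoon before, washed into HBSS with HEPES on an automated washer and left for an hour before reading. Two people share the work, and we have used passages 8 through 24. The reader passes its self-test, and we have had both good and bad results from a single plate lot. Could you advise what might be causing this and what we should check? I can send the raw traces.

The most likely cause is variation in how many well-attached cells remain on the sensors after washing. A smaller shift with a similar EC50 suggests fewer responding cells, and the drop from 180 to 70 pm could account for your Z-prime on its own. Your checks make the reader and plate lot unlikely.

First, sort your existing runs by operator, passage and flask confluence at harvest. Then image the next plate before and after washing, and hand wash half of it gently. Bare patches appearing after automated washing implicate the washer. Use its slowest dispense, aim at the wall, raise the aspiration height to leave 10 to 15 µL, and check for blocked pins. If attachment remains fragile, try fibronectin-coated plates.

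If coverage is already low before washing, look at seeding. Have both operators use the same counting method, detachment time and seeding hour, harvest at 70 to 80% confluence, and keep the suspension mixed. Titrate 8,000 to 20,000 cells per well, aiming for a just-confluent layer on the assay day.

If the layer is intact on bad days, passage-related loss of responsiveness is next. Compare early and late passages on one plate, with 10 µM forskolin alongside isoprenaline. A normal forskolin response with weak isoprenaline points to the receptor or its coupling, whereas both falling points to general cell condition. The remedy is a narrower passage window or a bank of single-use frozen vials.

Finally, incomplete equilibration can add scatter. Keep the cell and compound plates at reader temperature, match any DMSO, and extend the wait to two hours if the baseline drifts by more than about 10 pm in five minutes. Make isoprenaline fresh with 100 µM ascorbate, although degradation would mainly shift the EC50.

Please do send raw traces from two good and two poor runs, including buffer controls, absolute baseline wavelengths, plate maps, operator, passage and washer settings. Lower starting wavelengths on poor days would support reduced cell coverage.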